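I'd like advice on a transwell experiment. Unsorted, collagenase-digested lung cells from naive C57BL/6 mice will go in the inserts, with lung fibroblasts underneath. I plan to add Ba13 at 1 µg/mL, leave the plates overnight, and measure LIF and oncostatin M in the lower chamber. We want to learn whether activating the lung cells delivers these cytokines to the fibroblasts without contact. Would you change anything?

Use MAR-1, against FcεRIα, at 1 µg/mL, and sample at 3 hours. In ordinary wells it makes these digests release LIF, oncostatin M and IL-4, whereas an equal dose of Ba13 gives only control levels. Your design could therefore suggest that nothing crosses the membrane when nothing extra was secreted. Waiting a day also raises background and loses the LIF increase.

Because laboratories report different outcomes, begin by dividing one digest in a plain plate. Include MAR-1 at 1 µg/mL, Ba13 at your dose and a stronger one, and the corresponding isotypes, and assay all three cytokines at 3 hours. You may keep Ba13 if either dose succeeds. If both clones fail, review basophil numbers, viability and the ELISAs.

In the transwells, sample both chambers, since dilution and diffusion affect what appears below. Include fibroblast-only wells, and attribute nothing specifically to basophils without depleting or purifying them. I would order MAR-1 now and make MAR-1 versus isotype at 3 hours your primary comparison.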